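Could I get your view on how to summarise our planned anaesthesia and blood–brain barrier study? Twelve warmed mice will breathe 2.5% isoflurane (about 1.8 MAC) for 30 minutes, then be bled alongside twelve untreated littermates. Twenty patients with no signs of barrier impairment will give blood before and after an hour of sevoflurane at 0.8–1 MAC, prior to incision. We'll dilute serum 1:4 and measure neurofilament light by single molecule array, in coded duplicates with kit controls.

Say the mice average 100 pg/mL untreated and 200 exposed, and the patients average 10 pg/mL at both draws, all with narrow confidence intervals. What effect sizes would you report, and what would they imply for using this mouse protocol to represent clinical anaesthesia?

I'd report a twofold level in exposed mice, a difference of 100 pg/mL, and no change in patients, a ratio of 1.0 and a difference of 0 pg/mL. On this readout, your mouse protocol would be a poor representation of the clinical anaesthetic you sampled.

For the mice, I'd take the confidence intervals from the comparison between groups, allowing for litter. For the patients, I'd use each person's after-to-before ratio. Ratios are the most useful comparison across species because the baselines differ tenfold. The narrow patient interval matters too, since it lets you exclude anything approaching a doubling over that hour.

I do wonder about using isoflurane in one arm and sevoflurane in the other. To explain the gap alone, two closely related volatile ethers with broadly similar actions would have to behave very differently at equivalent depth. Depth seems a likelier contributor, since the mice get roughly twice the MAC multiple, where cerebral vasodilation, hypotension and respiratory depression are much more pronounced. But suppose the agent did contribute. Your question is whether this mouse protocol, taken as a whole, represents ordinary clinical anaesthesia, and sevoflurane at 0.8–1 MAC is a fair example of that. The mouse protocol would still produce a response the patients don't show, so the conclusion stays the same. Nor were the patients simply exposed more briefly, as they had twice as long.

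For the summary, I'd write that 30 minutes of deep isoflurane anaesthesia doubled serum neurofilament light in mice, whereas an hour of sevoflurane at clinical depth left it unchanged in patients, so the acute mouse response should not be extrapolated to routine anaesthesia.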